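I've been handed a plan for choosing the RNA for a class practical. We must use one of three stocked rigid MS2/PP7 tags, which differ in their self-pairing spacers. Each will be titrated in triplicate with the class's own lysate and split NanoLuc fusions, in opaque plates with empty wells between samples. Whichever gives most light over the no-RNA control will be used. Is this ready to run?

Light leaking between wells would be the common concern, but the opaque plates and spacing deal with it. I do notice that we are sampling only a few lengths of a twisting connector. Such connectors alter which way partners face, so brightness needn't track length. In these junctions, about 8 extra nucleotides can put the light out and about 18 partly revive it, probably for that reason.

That would mislead me if I were predicting untested spacers or inferring a distance limit. But the choice is confined to three existing tags, and each will be measured under the conditions in which it would be used. One may well be dark because of its phase, and it would be just as unsuitable if it were dark for any other reason. No angle calculation or additional spacer could change the winner. I'll run the plan as it stands and take the brightest.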